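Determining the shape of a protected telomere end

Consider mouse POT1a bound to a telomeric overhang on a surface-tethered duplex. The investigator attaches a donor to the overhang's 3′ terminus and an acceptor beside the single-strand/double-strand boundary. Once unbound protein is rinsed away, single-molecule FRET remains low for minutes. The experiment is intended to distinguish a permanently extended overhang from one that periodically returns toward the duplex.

The usual first step is to fit the low peak and assign it to an extended state. However, a returning terminus may land away from the acceptor and produce little transfer. Test this by making matched constructs with acceptors at the boundary and some four and eight base pairs within the duplex, always retaining the terminal donor. Record bare and bound baselines, then compare excursions in individual traces. A slight relocation can reveal far greater motion, although deeper is not always better. Describe the complex as stably extended only after several positions agree.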